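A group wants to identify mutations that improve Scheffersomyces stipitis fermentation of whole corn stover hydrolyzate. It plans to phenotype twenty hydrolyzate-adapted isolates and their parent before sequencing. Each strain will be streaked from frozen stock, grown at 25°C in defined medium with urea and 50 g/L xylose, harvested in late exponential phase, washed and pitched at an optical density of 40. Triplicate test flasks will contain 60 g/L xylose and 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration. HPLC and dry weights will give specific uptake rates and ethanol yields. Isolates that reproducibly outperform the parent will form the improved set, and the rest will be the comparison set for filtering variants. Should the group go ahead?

The variant filter depends on improved isolates revealing their advantage in these flasks. Any that fail to do so will enter the comparison set, where their useful mutations will count as evidence against the same mutations in other isolates.

Several possible objections are already covered. Matched pH keeps undissociated acetic acid comparable between strains, and matched aeration controls a major influence on ethanol yield. The heavy pitch could hide growth advantages, but it suits the measurement of specific fermentation rates, while dry weights correct for differences in biomass per unit of optical density. Regrowth from frozen stock should remove temporary acclimation.

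The more serious risk lies in the sugar history. Whole corn stover hydrolyzate contains abundant glucose, which S. stipitis consumes first and which represses xylose utilization. The cells must then make their xylose enzymes with little oxygen, in the presence of acetic acid and accumulated ethanol. Fermentation can stall at that transition, making it a likely target of adaptation. Cells grown on xylose and pitched into xylose arrive fully induced and never face it. An isolate that switches much faster could therefore look identical to its parent in every replicate. How many isolates adapted this way is unknown, and those with better tolerance of furans or phenolics could be missed as well.

The group should revise the phenotyping before assigning the sets. It should run the acetic acid series with glucose-grown cells pitched into glucose plus xylose at hydrolyzate proportions, sampling often enough to measure the lag and xylose uptake rate after glucose runs out. It should also ferment the actual hydrolyzate with all twenty-one strains, admitting an isolate to the comparison set only if it fails to outperform the parent in both tests.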